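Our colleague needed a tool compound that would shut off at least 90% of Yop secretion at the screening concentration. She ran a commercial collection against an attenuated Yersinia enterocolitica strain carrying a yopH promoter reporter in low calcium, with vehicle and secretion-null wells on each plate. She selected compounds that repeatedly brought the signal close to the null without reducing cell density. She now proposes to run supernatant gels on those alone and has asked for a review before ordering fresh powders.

Her plan is sound. Selecting by reporter causes trouble when a project values modest inhibitors. Transcription falls through feedback that appears to require secretion to drop by roughly 70% or more, so compounds achieving 30–50% can pass unnoticed. Such projects need secretion measured throughout the library.

She, however, requires at least 90% inhibition at the concentration she tested. Although the feedback threshold is only loosely known, a block that strong should lower the reporter, and her null wells show what a complete block looks like. The weaker compounds that she may have overlooked would fail her requirement anyway. Rescreening the collection for secretion would add work with little prospect of changing her choice.

She should order the powders and proceed with the selected hits. She should load supernatants according to cell density, compare effector and translocator bands with vehicle, and retain compounds that leave a tenth or less. The ordinary checks for toxicity and reporter interference still apply. Retesting expression in high calcium, alongside an lcrF deletion, will help distinguish secretion feedback from an effect on transcription.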